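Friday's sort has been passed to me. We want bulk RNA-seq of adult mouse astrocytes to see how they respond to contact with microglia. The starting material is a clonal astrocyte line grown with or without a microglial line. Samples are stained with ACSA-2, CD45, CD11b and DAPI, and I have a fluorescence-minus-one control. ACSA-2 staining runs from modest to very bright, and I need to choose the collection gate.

The spread in brightness makes me pause. In dissociated adult brain, ACSA-2-intermediate events bring neuronal and endothelial RNA through the viability and lineage gates, even though few neurons survive. With that material I would use scatter to help separate the bright population and collect it alone.

But that problem needs neurons and vessels in the starting material. These dishes contain only a clonal astrocyte line and, in some cases, microglia. There is no source of neuronal fragments or endothelial cells. Cutting away modestly stained cells would cost yield and could select a particular astrocyte state, perhaps the very one that microglia induce.

I will use the ordinary gate. I will remove debris by scatter, take DAPI-negative singlets, and exclude CD45-positive or CD11b-positive events, since microglia can bind antibody through Fc receptors. Then I will collect everything above the fluorescence-minus-one threshold, using the same rule for both conditions. A post-sort purity check and a look at Aif1 and Tyrobp in the libraries will cover microglial carryover.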